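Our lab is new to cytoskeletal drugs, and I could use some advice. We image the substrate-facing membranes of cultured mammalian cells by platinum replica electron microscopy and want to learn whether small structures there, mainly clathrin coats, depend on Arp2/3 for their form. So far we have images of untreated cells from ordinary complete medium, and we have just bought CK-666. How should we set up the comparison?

Give the inhibitor to serum-starved cells, and use the replicas to confirm that branched actin has gone. Simply adding it to medium with 2–10% serum leaves many networks standing and can hide a real dependence. That observation is qualitative, and its cause is unsettled.

Prepare three groups. The first spends about 18 hours in 0.1% serum and then 4 hours at 37°C in 0.1% serum plus 200 µM CK-666. The second follows the same schedule with matching DMSO, which is 0.2% for a 100 mM stock. The third stays in 10% serum. Comparing the first two isolates the drug, while comparing the last two reveals the smaller increase in flat lattices caused by starvation.

Unroof quickly in ice-cold buffer containing phalloidin and fix right away, because inhibition reverses rapidly. For each group, divide the number of lattices touching branched networks by the total examined. Look for networks in controls and their absence from most treated lattices. Leftover unbranched filaments are normal. If branching is still widespread, you cannot conclude that Arp2/3 is dispensable.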